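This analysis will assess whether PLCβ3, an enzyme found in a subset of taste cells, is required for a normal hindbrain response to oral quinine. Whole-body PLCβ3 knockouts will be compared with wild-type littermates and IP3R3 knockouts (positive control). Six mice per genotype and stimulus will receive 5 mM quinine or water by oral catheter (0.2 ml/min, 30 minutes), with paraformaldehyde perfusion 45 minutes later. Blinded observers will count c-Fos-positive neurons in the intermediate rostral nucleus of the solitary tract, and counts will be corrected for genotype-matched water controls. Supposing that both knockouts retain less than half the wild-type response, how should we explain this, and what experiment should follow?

The obvious reading is that PLCβ3, like IP3R3, is needed for a normal hindbrain response to quinine because it helps taste cells generate the signal. IP3R3 serves the established PLCβ2 pathway in Type II cells, so its loss should reduce the response. A comparable loss without PLCβ3 would indicate a second substantial contribution. Since each deletion removes more than half, the two contributions cannot simply be independent and additive. They may share a pathway, cooperate between cells, or both be needed to bring relay neurons to the threshold for c-Fos expression.

Because the deletions affect the whole body, we should consider whether the fault could lie in the relay itself. Water controls correct baseline counts but would not reveal reduced neuronal responsiveness. For this to explain the result, however, solitary tract neurons would have to depend heavily on these particular isoforms. Taste afferents excite them mainly through ionotropic glutamate receptors, and the resulting calcium entry can induce c-Fos without either protein. Central neurons also rely largely on IP3R1 and commonly express PLCβ1 or PLCβ4. A relay defect large enough to halve the response is therefore unlikely, whereas both proteins are present in taste cells, where PLC signalling is central to bitter detection.

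The straightforward reading holds. We will conclude that PLCβ3 is required for a normal quinine response, most probably through its action in taste cells. The next experiment should be calcium imaging of isolated taste cells from all three genotypes, using quinine, with KCl and cell-type markers to distinguish Type III from Type II cells. If the proteins serve separate populations, IP3R3 deletion will remove Type II responses, while PLCβ3 deletion will spare those and remove responses in another subset. If they share a pathway, both deletions will impair the same population.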